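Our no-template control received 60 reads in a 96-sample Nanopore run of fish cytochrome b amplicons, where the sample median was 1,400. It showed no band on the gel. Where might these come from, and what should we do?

With no band, the likeliest source is tag misassignment or tag jumping during library preparation, followed by slight PCR contamination, which a gel can miss. At about 4% of your median, it deserves a check, but strong samples are probably fine if tag matching was strict.

Identify the 60 reads. A mixture of your abundant species, especially samples sharing a tag with the control, suggests misassignment. Demultiplex again, requiring both tags and fewer mismatches (start at two edits for 15-base tags), and drop chimeric, overlong reads. With noisy reads, loose matching can mix samples enough to corrupt even a deep consensus, so favour the stricter version if any change. If one sequence persists in the control, suspect splashing from a neighbouring well or, if it is foreign to this run, reagents or old amplicons. Repeat with fresh reagents and several blanks in that case.

For single specimens, keep clear, deep consensuses and repeat any with fewer than a few hundred reads or matching the contaminant. For mixed samples, distrust detections near the control's level.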